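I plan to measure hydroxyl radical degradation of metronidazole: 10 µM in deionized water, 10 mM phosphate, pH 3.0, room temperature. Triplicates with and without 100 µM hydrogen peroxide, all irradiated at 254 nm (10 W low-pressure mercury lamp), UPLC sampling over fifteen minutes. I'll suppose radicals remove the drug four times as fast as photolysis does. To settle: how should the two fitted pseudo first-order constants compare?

Metronidazole is soluble and nonvolatile, so little should be lost to glass or air between the reactor and the UPLC. Its peak declines through photolysis in both groups, and additionally through radical attack when peroxide is present. A third possible route is direct oxidation by peroxide, which could continue in the sample vials. However, unactivated peroxide reacts very slowly with an electron-poor nitroimidazole at pH 3. Even 1% loss in fifteen minutes at 100 µM would require a rate constant of roughly 0.1 M⁻¹ s⁻¹, which is implausibly high here. Deionized water also supplies little metal for Fenton chemistry, so dark oxidation should be negligible.

Peroxide could also take photons from the drug, making photolysis unequal between groups. With a molar absorptivity near 19 M⁻¹ cm⁻¹, it adds only about 0.002 absorbance per centimetre. The photolysis contribution is therefore effectively the same in both.

Once formed, radicals can react with the drug, peroxide, phosphate or degradation products. Those competing losses are already reflected in the assumed fourfold rate, but a changing radical concentration could bend the logarithmic plot. The drug is initially a major radical sink, so its disappearance tends to raise that concentration. Its products also scavenge radicals, however, which largely offsets the change, and peroxide starts in tenfold excess. Approximately first-order behaviour is reasonable, with the early points preferred if curvature appears at high conversion.

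The parallel routes add, so the constant with peroxide is the photolysis constant plus a radical contribution four times as large. The fitted constant with peroxide should be about five times that without it. Their difference gives the radical contribution, which accounts for about 80% of the loss in the peroxide group.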